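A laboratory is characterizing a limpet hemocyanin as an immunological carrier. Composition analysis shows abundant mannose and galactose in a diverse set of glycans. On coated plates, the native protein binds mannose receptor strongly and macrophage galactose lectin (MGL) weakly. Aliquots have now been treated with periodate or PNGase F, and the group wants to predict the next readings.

Binding reflects intact, accessible sugars. Periodate destroys residues with vicinal diols but spares others, including 3-substituted galactose. Hence, for each receptor:

Sites afterward = original accessible sites − sites destroyed + resistant sites uncovered.

Mannose receptor starts with many exposed targets, so predict a fall. MGL starts with few despite plentiful galactose, so predict a rise, although the uncovering term remains hypothetical. PNGase F instead removes susceptible N-glycans whole and leaves other chains, so MGL binding can stay unchanged. Check by titrating periodate against mock-treated protein, and count neither aliquot as sugar-free.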